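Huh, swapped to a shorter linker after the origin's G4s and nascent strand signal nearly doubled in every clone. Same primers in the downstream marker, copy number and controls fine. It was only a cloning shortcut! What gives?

Most likely you moved the primers closer to the start site. Nascent strands are size-selected, so a shorter linker lets more of them reach the marker amplicon, and signal can double with no change in firing.

Check your existing preps with an amplicon upstream of the G4s, where the distance is unchanged, or with marker amplicons placed equally far from the G4s in each construct. If the difference vanishes, it's geometry.

If it persists, the linker's spacing or sequence may really affect initiation, and an unrelated linker of the original length will tell you which. Either way, the shortcut is fine to keep, provided you use the same linker in every construct you compare.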